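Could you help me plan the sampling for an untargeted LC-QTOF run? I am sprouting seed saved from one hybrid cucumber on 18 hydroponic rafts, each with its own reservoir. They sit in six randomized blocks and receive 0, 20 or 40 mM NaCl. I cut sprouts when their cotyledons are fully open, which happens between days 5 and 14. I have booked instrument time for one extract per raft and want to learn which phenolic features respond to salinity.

Book two extracts per raft. Slow sprouts can differ from fast ones more than salted sprouts differ from controls, even at an identical stage, and salt may affect each differently. No instrument can recover that distinction from a blend.

Cut daily into preset windows, perhaps days 5–9 and 10–14. Freeze-dry, weigh and extract these cohorts separately. Model each feature as salt × cohort, with block and raft as random effects. Report salt contrasts within each cohort, alongside its share of dry mass. Support for this is thin and comes from melon, so check a few cucumber rafts first.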